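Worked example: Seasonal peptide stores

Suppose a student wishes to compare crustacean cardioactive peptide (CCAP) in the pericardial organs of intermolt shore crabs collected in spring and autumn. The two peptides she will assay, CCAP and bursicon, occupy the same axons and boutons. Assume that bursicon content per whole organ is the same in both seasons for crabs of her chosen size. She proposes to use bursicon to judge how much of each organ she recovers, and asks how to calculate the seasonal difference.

A recovery marker works when losing tissue removes the marker and the target in equal proportion. This cannot be assumed for ecdysis-triggering hormone in the same organs, because that hormone is concentrated beside the branchiocardiac veins while bursicon is widely distributed. A small missing piece might then matter greatly to the target and little to the marker.

The student's target, however, is CCAP. It shares its axons and boutons with bursicon, so any piece left behind takes both peptides with it. Her proposed control is appropriate.

She should estimate recovery by dividing the bursicon in each extract by the bursicon expected from a whole organ. She then divides measured CCAP by that fraction. For example, if an extract held 80% of the expected bursicon and 4 pmol of CCAP, the corrected content would be 4/0.8, or 5 pmol.

No regional dissection is needed to justify this calculation. She should average the corrected values for each crab and compare the spring and autumn groups in the usual way.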